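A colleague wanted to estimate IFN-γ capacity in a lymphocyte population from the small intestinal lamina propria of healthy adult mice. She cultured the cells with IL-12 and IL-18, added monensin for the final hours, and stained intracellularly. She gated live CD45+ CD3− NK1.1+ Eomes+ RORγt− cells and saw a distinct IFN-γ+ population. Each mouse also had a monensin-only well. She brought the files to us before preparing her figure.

Check first that the stimulus suits the cells in the gate. Hers are CD3− NK1.1+ Eomes+ RORγt− cells, which identifies them as conventional NK cells. They carry receptors for IL-12 and IL-18, and that pair is a standard, strong stimulus for their IFN-γ production.

Relying on IL-12 does cause an undercount in another population from the same tissue, the RORγt+ γδ T cells. For those, the better approach is 3 hours of IL-23 before PMA, ionomycin and monensin, since IL-12 is less effective at eliciting cells that make IL-17A and IFN-γ together. A plausible reason is that they keep a type 3 identity and its IL-23 receptor. Her gate excludes both T cells and RORγt+ cells, so that concern does not apply.

We told her to go ahead with the data she had. She should calculate the IFN-γ+ percentage within the NK gate for each mouse, subtract the corresponding monensin-only percentage, and label the figure as the response to IL-12 plus IL-18.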